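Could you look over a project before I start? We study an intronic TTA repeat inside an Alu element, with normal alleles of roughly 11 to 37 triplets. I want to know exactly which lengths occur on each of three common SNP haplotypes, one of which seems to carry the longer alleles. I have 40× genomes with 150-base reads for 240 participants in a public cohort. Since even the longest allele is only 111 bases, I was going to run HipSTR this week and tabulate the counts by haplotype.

Order DNA from the cohort's biorepository first, because these lengths should come from deep long-read amplicons. An allele can fit within a read while very few reads cross it with usable flanks, especially inside an Alu. Both HipSTR and ExpansionHunter can disagree with amplicons in most carriers of longer normal alleles. HipSTR often reports only the shorter allele, which would make your long haplotype look too short.

Use the genomes to assign SNP haplotypes and choose informative participants. Then amplify everyone you will compare, since a missed allele can pass for a confident homozygote. Run long-range PCR from unique flanks, note the gel sizes, and aim for about 3,000 nanopore reads through the repeat per person. The minimum depth is unknown.

Keep one basecalling model throughout, and run TRGT with fixed repeat boundaries. Inspect the reads wherever a call conflicts with the gel or haplotype, as PCR can stutter and favor short alleles.

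Finally, size a subset by capillary fragment analysis before describing any counts as exact. Extra depth cannot remove a systematic basecalling offset.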